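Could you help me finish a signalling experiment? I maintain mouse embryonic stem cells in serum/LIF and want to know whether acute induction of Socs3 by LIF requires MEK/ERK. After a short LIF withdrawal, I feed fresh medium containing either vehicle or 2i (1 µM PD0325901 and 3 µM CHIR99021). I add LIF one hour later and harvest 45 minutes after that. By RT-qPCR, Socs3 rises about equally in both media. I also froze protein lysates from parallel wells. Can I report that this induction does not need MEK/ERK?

Yes, that is the right reading, provided the standard inhibitor control works.

Survival of a response in 2i becomes hard to interpret when the assay runs for many hours. CHIR99021 can bring phosphorylated ERK (pERK) back from around 8 hours after feeding, so slow responses such as Nanog autorepression need testing with PD0325901 alone in serum/LIF. Your cells are harvested 1 hour and 45 minutes after they first meet the inhibitors. That is well inside the roughly 4 hours for which fresh 2i keeps pERK undetectable, so you can keep your design.

1. Complete at least three biological replicates on the same schedule. Each should include wells with and without added LIF in both vehicle and 2i.

2. Blot your lysates for pERK and total ERK on one membrane, covering the moment of LIF addition and the harvest. Include a sample about 15 minutes after LIF to catch any early peak. Reports on how well 2i suppresses ERK are mixed, and this ordinary control settles the matter for your line. You want a clear signal in stimulated vehicle wells and none in 2i.

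3. Normalize Socs3 to a stable reference gene by calculating ΔCt = Ct(Socs3) − Ct(reference).

4. Within each medium, calculate ΔΔCt = ΔCt(with LIF) − ΔCt(without LIF). Fold induction is 2^(−ΔΔCt), assuming both primer pairs amplify efficiently. Using each medium's own baseline keeps a shift in resting expression from being mistaken for a change in response.

5. Compare the two media on the ΔΔCt scale, and show the individual replicates with a confidence interval for the difference.

If Socs3 still rises strongly while pERK is absent, report that its acute induction by LIF does not require MEK/ERK activity. State the treatment times in the legend, since the conclusion concerns this early response.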